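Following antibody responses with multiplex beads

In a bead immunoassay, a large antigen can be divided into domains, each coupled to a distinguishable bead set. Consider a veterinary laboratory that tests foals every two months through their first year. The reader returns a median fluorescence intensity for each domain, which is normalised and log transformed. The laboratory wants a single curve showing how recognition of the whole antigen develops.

Plot every domain against age to see whether they move together. If the brightest stays level while others climb, add all the domains' log signals, including the brightest, and divide by their number. Keep that set at every age.

Taking the highest reading fails here because one domain can plateau or saturate early and hide later responses elsewhere. Its unbroken first place offers no reassurance. With three domains, the mean retains two thirds of a rise shared by the weaker two. This reasoning extends limited array evidence, so confirm the pattern in your bead data.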